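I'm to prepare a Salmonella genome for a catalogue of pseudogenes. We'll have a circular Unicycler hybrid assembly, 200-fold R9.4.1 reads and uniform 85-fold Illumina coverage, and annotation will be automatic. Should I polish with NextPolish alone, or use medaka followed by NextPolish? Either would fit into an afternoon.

The shorter route appeals because the assembly never gets worse. But it asks evidence already used in the draft to find the draft's mistakes, and whatever that evidence missed once it may miss again. A rougher, different source can help, provided its own mistakes are erasable.

My short reads probably can't settle certain sites, especially in repeats. Long reads can reach them, at the price of homopolymer indels that short reads handle well. With NextPolish alone I'd keep several dozen errors, and any indel among them in a coding region could give me a false pseudogene.

So I'll take the second route: medaka once, with our basecaller's model, then four rounds of NextPolish. I expect errors to climb into the thousands in between and end near half a dozen. The medaka output will be full of spurious frameshifts, so only the last NextPolish file goes to annotation.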